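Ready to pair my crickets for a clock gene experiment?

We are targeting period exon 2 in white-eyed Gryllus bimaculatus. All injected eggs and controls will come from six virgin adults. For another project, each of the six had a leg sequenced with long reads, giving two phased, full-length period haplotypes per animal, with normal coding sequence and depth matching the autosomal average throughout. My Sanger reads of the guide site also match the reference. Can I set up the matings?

Yes, set them up.

The time to distrust a normal Sanger read is when it is your only evidence about an animal. This strain can carry a large period deletion that takes out exon 2. In a heterozygote, the primers find only the intact chromosome, so the read looks normal, and later generations can include unedited animals with knockout-like rhythms.

Your long reads exclude that. Each of the six has two complete haplotypes at normal depth, which establishes both sequence and copy number across the gene. It matters that those data came from the very animals you will breed, since a reference assembly from other members of the strain would not tell you what yours inherited. A dosage assay or test cross would only answer the same question again.

Pair the six, keep their families apart from the general colony, and collect eggs for injection. Reserve uninjected siblings as controls, rear them under the same conditions, and genotype the edits and record activity as you had planned.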